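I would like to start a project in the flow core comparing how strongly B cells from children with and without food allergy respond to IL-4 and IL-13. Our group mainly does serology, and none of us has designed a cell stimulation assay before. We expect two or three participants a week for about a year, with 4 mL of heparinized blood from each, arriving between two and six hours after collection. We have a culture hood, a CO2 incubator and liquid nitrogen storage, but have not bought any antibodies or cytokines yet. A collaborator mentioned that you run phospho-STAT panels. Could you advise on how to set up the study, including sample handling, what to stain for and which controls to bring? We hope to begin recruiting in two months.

I'd make CD23 induction your main readout, with pSTAT6 secondary. Donors vary in a truncated IL-13Rα1 isoform that triggers pSTAT6 but dampens later responses, so pSTAT6 can overrate poor responders. How often is uncertain, especially for IL-4, which has a second receptor, so compare both readouts.

Keep blood at room temperature and record the delay, matching it between groups. Bank PBMCs from 2.5 mL in liquid nitrogen. Thaw in batches, negatively select B cells and culture for 24 hours with medium or 20 ng/mL of either cytokine. Stain for viability, CD19, CD27, IgD and CD23. Subtract the untreated culture's percent CD23 positive, since CD23 falls in culture.

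For pSTAT6, warm 200 µL aliquots of fresh blood and stimulate for 15 minutes at 37°C with no cytokine, IL-4 (0.1, 1 and 10 ng/mL) or IL-13 (1, 10 and 100 ng/mL). Add warm lyse/fix buffer for 10 minutes, wash and freeze at minus 80°C. For each batch, permeabilize with cold 90% methanol and stain for pSTAT6 (Y641), CD3, CD20 (cytoplasmic clone H1), CD27 and IgD, checking that each clone tolerates methanol. Compare the rises in CD23 and median pSTAT6 within naive and memory cells, since their proportions change with age.

Bring single stains, controls lacking CD23 or pSTAT6 antibody, and one reference donor's PBMCs and frozen stimulated and unstimulated aliquots for every batch. Buy single reagent lots, freeze cytokines in single-use aliquots and mix both groups within batches. Match ages, and record eczema, steroids and biologics, excluding dupilumab because it blocks both responses.

Before recruiting, pilot three to five adults to test B cell yield, doses, 24 versus 48 hours, freezing and two versus six hour delays. If same-day stimulation proves impractical, use frozen PBMCs throughout, rested for two hours after thawing.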